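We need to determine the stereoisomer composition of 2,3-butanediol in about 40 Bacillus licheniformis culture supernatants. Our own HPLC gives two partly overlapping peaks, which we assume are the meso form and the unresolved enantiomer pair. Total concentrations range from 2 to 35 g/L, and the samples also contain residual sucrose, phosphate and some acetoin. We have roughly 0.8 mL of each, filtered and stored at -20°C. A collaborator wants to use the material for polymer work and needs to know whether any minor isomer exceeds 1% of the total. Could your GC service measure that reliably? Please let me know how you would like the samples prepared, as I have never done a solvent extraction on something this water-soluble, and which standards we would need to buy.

Yes, chiral GC-FID on a suitable cyclodextrin column separates all three isomers. In your weakest samples, 1% is 20 mg/L, so we would first confirm quantification with a 0.5% spike beside the dominant isomer.

- Please send the supernatants frozen and unextracted, with estimated concentrations and about 10 mL of blank medium. Include acetoin for an interference check.
- Buy meso-, (2R,3R)- and (2S,3S)-2,3-butanediol with documented stereoisomeric purity, plus 1,4-butanediol as internal standard.
- We would saturate 200 µL with potassium carbonate and extract twice with 400 µL ethyl acetate. Salting out recovers the diol while leaving sucrose and phosphate behind.

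I suggest starting with three samples spanning your range. If tailing hides a minor peak, we would try acetylation before running the rest.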